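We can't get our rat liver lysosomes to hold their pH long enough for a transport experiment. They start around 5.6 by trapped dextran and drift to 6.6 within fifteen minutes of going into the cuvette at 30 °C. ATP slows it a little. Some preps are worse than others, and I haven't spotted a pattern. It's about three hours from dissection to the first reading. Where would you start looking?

I'd start with the age and handling of the prep. My best bet is that the lysosomes have become leaky to protons over those three hours, and warming exposes a leak the pump can't match. Try a crude fraction within an hour: homogenise with three or four gentle strokes in cold 0.25 M sucrose, 10 mM HEPES, 1 mM EGTA and protease inhibitors, clear at 1,000 g for 10 minutes, and pellet at 20,000 g for 15. Only dextran-loaded compartments report, so purity may matter little.

Next I'd suspect inadequate pumping, since even healthy lysosomes drift without it. Try 125 mM KCl, 20 mM HEPES at pH 7.0, 2 mM fresh, neutralised ATP and 3 mM MgCl2, as the pump needs magnesium and benefits from chloride as a counterion. Contaminating ATPases can exhaust ATP quickly, so include 10 mM creatine phosphate and 50 µg/ml creatine kinase. Fatty-acid-free BSA at 1 mg/ml mops up fatty acids that carry protons.

The third possibility is rupture, because escaped dextran reports the buffer pH and mimics alkalinisation. Check that the medium is about 300 mOsm, stir slowly, and avoid relying on permeant solutes such as glycerol for osmotic support.

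One prep can separate these. Pellet aliquots after zero and fifteen minutes at 30 °C and measure supernatant fluorescence, where a rise means rupture. If the dye stays inside, add fresh MgATP after the drift. Reacidification that is blocked by 100 nM bafilomycin points to ATP supply. Otherwise, compare the same prep at one and three hours with bafilomycin present, where faster drift in the older sample indicates a growing leak. Rinse cuvettes with ethanol between runs, because residual nigericin could explain the erratic results, and keep the rats' feeding state and dextran timing consistent.

If drift persists, work at 22 to 25 °C and measure initial transport rates over two or three minutes, using a fresh aliquot from ice each time with a matched vehicle control.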